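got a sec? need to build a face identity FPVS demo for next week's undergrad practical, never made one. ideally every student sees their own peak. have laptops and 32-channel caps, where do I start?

Start with the standard identity oddball design in PsychoPy, which usually gives individual responses within minutes.

1. Gather about 25 front-facing, neutral faces of one sex, licensed for teaching and matched for size and luminance. Display them 7 to 8° tall (about 8 cm viewed from 60 cm), since small faces weaken the identity response even when the 6 Hz peak is clear.
2. Show one identity at 6 Hz, with a different person every fifth image, giving a 1.2 Hz oddball. At 60 Hz, use ten frames per image with sinusoidal contrast modulation. Vary size from 80 to 120% to limit low-level cues.
3. Run four 60-second sequences with extra two-second fades, while students detect fixation cross colour changes. Just below the nasion is a reasonable default for the cross. Mark each start with a trigger or photodiode.
4. Prioritise contact at P7, P8, O1, O2 and Oz, plus PO7 and PO8 if available.
5. Average-reference, crop to exactly 60 seconds, average the sequences and take the FFT. Divide each bin by the mean of about 20 neighbours, skipping the adjacent ones.
6. Look around P8 for peaks at 1.2, 2.4, 3.6 and 4.8 Hz. The first is often weak, so also show their summed baseline-subtracted amplitude.

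Pilot on the actual laptops, checking refresh rate and dropped frames, and script the analysis beforehand. Nearly everyone should get a 6 Hz peak at Oz, so if that's missing, check timing and contact. If only the oddball is weak, add two to four sequences. Failing that, try fixation on an eye or the nose, as the best position varies between people. Keep your pilot recording as a backup.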